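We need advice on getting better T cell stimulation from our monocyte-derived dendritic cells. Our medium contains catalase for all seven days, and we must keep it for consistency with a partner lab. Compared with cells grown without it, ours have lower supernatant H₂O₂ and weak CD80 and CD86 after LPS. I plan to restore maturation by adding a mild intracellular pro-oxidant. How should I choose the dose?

First establish whether your cells are short of oxidants. Prolonged catalase can increase their internal oxidant signal while depleting peroxide outside, apparently by prompting greater production. A pro-oxidant could then worsen maturation.

Because this rests on limited evidence, pair your supernatant assay with background-corrected CellROX readings from the same wells. Run both media with vehicle or the antioxidant MitoQ, titrating around 20 nM for reduced fluorescence and good viability. If catalase brightens cells and MitoQ restores CD86, pursue the antioxidant and check T cell stimulation. Titrate a pro-oxidant only if the results instead support depletion.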